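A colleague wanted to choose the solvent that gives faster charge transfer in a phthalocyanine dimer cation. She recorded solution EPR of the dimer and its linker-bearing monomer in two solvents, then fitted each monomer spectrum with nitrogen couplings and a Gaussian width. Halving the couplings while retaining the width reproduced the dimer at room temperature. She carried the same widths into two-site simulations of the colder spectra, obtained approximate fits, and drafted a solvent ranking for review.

The ranking should wait until the ring and linker protons are accounted for. Their unresolved couplings sit inside her Gaussian widths, and hopping can reduce that contribution by up to √2. Her simulations may compensate by raising k, and need not do so equally in both solvents.

The room-temperature agreement offers no protection. Broadening from finite exchange can mask proton narrowing, making an incomplete model resemble the fast limit.

She should collect frozen-solution ¹H ENDOR of monomer and dimer, check their agreement, and use ENDOR simulations to validate or correct DFT couplings. She should then exchange the largest isotropic proton couplings together with the nitrogens. For every solvent and temperature, the monomer needs a new residual width, fitted with that same model at negligible exchange. Keeping her old widths would include the protons twice.

She can then fit k alone and see whether the solvents differ beyond the ranges that raise the root-mean-square deviation by 5%. Since this bias has had little direct testing, comparing the old and new rates will show how much it matters here.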